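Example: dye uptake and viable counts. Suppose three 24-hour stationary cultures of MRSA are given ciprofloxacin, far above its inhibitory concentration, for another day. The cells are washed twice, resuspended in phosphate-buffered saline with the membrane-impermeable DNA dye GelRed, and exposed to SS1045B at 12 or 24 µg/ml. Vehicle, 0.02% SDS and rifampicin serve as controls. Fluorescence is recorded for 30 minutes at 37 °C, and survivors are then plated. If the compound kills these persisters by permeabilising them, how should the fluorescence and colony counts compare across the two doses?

GelRed fluoresces weakly in solution and brightly once bound to DNA, which it can reach only when the membrane is breached. Fluorescence therefore tracks membrane damage, while plating counts the cells still able to grow. Cells already killed by ciprofloxacin could also take up dye, but stationary S. aureus cultures largely survive this drug, and any such background is shared by the vehicle control. It would shift the baseline without creating a dose-dependent rise.

If SS1045B kills by permeabilisation, the two readouts should move in opposite directions. At 24 µg/ml, fluorescence should rise faster and generally higher than at 12 µg/ml, and fewer colonies should grow. Vehicle and rifampicin should give low, nearly flat traces with little loss of viability, while SDS should give a clear rise in fluorescence.

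The changes need not be proportional. Killing 90% and 99.9% of cells gives nearly the same final fluorescence but a hundredfold difference in survivors, so if both traces reach the same plateau, compare their initial slopes alongside the counts.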